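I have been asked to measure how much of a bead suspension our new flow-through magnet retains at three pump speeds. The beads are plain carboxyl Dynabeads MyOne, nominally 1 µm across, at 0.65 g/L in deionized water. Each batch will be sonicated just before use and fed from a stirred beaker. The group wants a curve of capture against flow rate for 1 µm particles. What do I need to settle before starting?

Capture depends on the size of whatever reaches the magnet, so I first need to decide whether 1 µm describes this feed.

It would not if these were oligo(dT) beads carrying RNA. Those gather into clumps several micrometres across within minutes in deionized water, even under vigorous stirring. A magnet catches clumps more easily, so the curve could look too good. For those beads I would sonicate and then work in high-salt lysis/binding buffer containing SDS, where they stay single.

Mine are plain carboxyl beads, with neither coupled oligo(dT) nor RNA. Freshly sonicated and at 0.65 g/L, they stay dispersed in water. Water is a valid single-bead reference here, and the ordinary procedure will do.

1. I will prepare the suspension, sonicate it as planned and keep it stirred so that the feed stays uniform.
2. I will make a dilution series from that suspension to relate turbidity to bead concentration.
3. I will prime the tubing with water, clear any bubbles and measure the actual flow at each pump setting.
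4. For each run, I will let the feed displace the priming water, then sample the inlet and outlet.
5. I will calculate the captured fraction as one minus the outlet concentration divided by the inlet concentration.
6. Between runs, I will remove the magnet and flush out the retained beads, so that each test starts with a clean channel. I will repeat each speed with freshly dispersed feed.

The plot will name the bead type, liquid and concentration, since it describes carboxyl beads and does not predict the behaviour of RNA-loaded ones. I will run all three speeds in water and report the curve for 1 µm particles.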